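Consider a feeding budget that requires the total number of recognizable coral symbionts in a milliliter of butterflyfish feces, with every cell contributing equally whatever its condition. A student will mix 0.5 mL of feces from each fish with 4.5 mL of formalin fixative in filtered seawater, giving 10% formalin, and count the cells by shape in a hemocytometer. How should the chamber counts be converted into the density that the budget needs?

Start with what enters the tube. Each milliliter of feces contains L living symbionts and D dead but recognizable ones, so the total is T = L + D. Fixation kills the living cells but leaves them countable.

If the question concerned L, a total would be insufficient, and giving up because the cells were fixed would lose information. After 10% formalin, five minutes in 0.16% trypan blue leaves symbionts fixed alive golden-brown and turns the already dead ones blue. This budget, however, uses only T. Moving a cell from L to D does not change the sum, so the student's unstained count is enough.

The conversion follows the handling of the sample.

1. Adding 4.5 mL of fixative to 0.5 mL of feces gives a dilution factor F = 5.0/0.5 = 10. The suspension therefore contains T/F cells per milliliter.
2. Homogenize for about five seconds, containing the fumes, and filter through 120 µm and then 20 µm nylon mesh. Keep the filtrate. We assume here that the cells are evenly dispersed and that filtering leaves their concentration essentially unchanged.
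3. Load the chamber and use brightfield with a 20× objective. Count round cells of about 6–12 µm that show organelles and a prominent pyrenoid or accumulation body, confirming their identity at higher magnification.
4. A square measuring 1 mm on each side in a chamber 0.1 mm deep holds 0.0001 mL. Its expected count is therefore (T/F) × 0.0001.
5. Make eight counts, and call the mean per square m. Rearranging gives T = m × 10,000 × F, or m × 100,000 cells per milliliter here. A supposed mean of 40 would correspond to four million cells per milliliter.
6. Calculate one value per fish and average those values, since the animals are the replicates.

Neither L nor D is needed separately at any step. The student should count by shape without dye and enter T in the budget.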